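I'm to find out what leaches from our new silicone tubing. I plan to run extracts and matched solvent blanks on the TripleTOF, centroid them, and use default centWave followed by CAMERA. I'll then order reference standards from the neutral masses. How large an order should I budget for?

Solvent contamination is the obvious worry, but the matched blanks cover that. What bothers me is that my shopping list depends on a cutoff whose rejects I never see. Such cutoffs can condemn a whole class of useful material, as purity ratios condemn root DNA extracts that amplify perfectly well.

My rejects would be adducts and fragments without three scans at intensity 100. CAMERA needs two related ions per compound, so I'd underbudget and overlook leachables.

The default prefilter can take most of these ions out of centroided TripleTOF files while leaving a convincing set of protonated peaks. I'll start at `prefilter = c(0, 0)`, group on retention time, and go easy on shape correlation. I'll spike one extract with dilute known compounds, and cost the order only when the companions in their raw spectra also appear in their CAMERA groups.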